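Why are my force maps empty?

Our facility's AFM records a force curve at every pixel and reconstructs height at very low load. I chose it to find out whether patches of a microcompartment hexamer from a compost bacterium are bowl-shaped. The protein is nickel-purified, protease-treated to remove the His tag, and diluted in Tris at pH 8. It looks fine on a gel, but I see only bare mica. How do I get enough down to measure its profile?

Most people would reach for magnesium chloride and a much larger dose of protein. You might get sheets that way, but adhesion can pull them flat before the probe arrives. Gentle force mapping cannot recover a bowl that the surface has already flattened.

Go back to the fraction you had before protease treatment. Its His tag can stick to negatively charged mica, while the linker probably gives the patch enough slack to curve. Replace the Tris too, since histidines are almost neutral at pH 8. Try MES at pH 6.5 with no divalent salts.

Load 50–100 ng and map periodically over the next hour. If it is still blank, drop to pH 6.0 or add a little more protein. Keep maps small and quick, because patches remodel.

Look for separate islands standing slightly higher than one hexamer, then get their slopes from arctan(rim rise / horizontal distance). This has not been established for many proteins, so see whether any bowls survive swapping to a short lysine tag.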